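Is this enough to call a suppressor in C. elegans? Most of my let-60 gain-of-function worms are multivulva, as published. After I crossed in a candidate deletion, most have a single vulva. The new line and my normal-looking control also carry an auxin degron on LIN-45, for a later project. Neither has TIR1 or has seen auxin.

Not yet. A degron alone can cut a protein's abundance as much as roughly tenfold, even without TIR1. Normal worms might tolerate less LIN-45 while your mutant loses its extra vulval tissue, so sharing the tag cancels nothing. Blot tagged and untagged worms of the same stage with an antibody against LIN-45 itself. Then score the let-60 mutant with and without the deletion, in both tagged and untagged backgrounds. Credit the deletion if it suppresses in untagged worms. If the tagged single mutant already looks better, the tag is a suppressor.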